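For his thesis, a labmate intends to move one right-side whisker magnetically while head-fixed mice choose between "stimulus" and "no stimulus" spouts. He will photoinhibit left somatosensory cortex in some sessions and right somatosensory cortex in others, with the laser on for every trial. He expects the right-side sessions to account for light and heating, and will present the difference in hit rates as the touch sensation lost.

Interleave laser-off trials in every session, and judge each hemisphere against those. Lighting 50% of trials is workable, and both halves need stimulus-free and near-threshold trials.

Without that baseline, he cannot see whether his control moves. Silencing the left cortex, opposite the whisker, yields fewer "stimulus" answers. Silencing the right yields more, false alarms included. The gap therefore exaggerates the impairment, and it mainly reflects a changed decision. Outcomes vary from one lab to another, so he must verify this in his preparation.

To account for seeing the laser, he should run it visibly but shielded from the brain. He also needs recordings of suppression and a separate reversed-spout group to test for lick preference. Alongside full response curves and false alarms, he should give d′, the z-transformed hit rate minus the z-transformed false-alarm rate, since contralateral silencing also costs sensitivity near threshold.

I recommend revising before he starts. If right-side silencing alters reports, he should silence both mapped sites, with matched light at each, and test for cancellation before writing about lost touch.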